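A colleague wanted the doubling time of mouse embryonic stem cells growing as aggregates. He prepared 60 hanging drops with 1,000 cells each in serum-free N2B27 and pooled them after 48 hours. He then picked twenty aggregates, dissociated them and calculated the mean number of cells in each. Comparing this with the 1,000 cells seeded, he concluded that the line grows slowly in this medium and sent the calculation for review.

Dividing cells per aggregate by cells seeded per drop assumes each drop made one aggregate, but N2B27 drops typically make several unequal ones. The assumption suits serum-and-LIF drops or round-bottomed N2B27 wells, and here it can make healthy growth look slow. Evidence is limited, so repeat the culture and photograph about ten intact drops to find the mean count, k. Average starting size is at most 1,000/k cells. Because picking may favour large aggregates, dissociate whole drops instead, and calculate net doubling time as 48 hours divided by log₂(final cells per drop/1,000).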